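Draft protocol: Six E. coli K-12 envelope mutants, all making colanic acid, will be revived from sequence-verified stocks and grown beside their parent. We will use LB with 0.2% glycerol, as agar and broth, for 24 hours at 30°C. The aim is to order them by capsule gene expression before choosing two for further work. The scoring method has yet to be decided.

Comments: Strain mix-ups are the usual concern, but the verified stocks cover that.

My concern is that the plates invite scoring by eye, several steps away from what you want to know. A readout that depends on a product leaving the cell will undercount cells that hold on to it. Kidney chips show the danger, since cells can die without extra injury marker appearing in the outflow, possibly because its release is reduced.

Your visible marker would be slime, which probably represents mainly shed colanic acid. A strongly expressing mutant with anchored capsule could come last and be dropped. Plates cannot supply this ranking, and cells with anchored capsule can also be poured away during harvest. Please add these steps.

1. Sample broth in both exponential and stationary phases, as the order may change.
2. Spin 1 ml at 3,300 × g for 10 minutes, and divide mid-depth turbidity by the starting value. If any strain stays suspended, prepare RNA from whole culture for all strains.
3. Rank by RT-qPCR of wza, with rprA as a second measure of Rcs activation. Normalise both to 16S rRNA and then to the parent, and select your two mutants from that ranking.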